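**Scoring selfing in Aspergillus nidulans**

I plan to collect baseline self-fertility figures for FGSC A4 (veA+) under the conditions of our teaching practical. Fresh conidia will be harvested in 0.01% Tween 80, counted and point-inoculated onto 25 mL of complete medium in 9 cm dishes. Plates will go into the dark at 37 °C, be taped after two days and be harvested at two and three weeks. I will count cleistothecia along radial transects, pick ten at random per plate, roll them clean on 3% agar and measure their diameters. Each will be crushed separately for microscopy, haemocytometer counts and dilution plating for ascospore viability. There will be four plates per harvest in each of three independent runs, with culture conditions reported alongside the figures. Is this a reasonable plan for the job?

The purpose is a descriptive baseline for one strain under teaching conditions, so the test is whether the figures will represent what that practical produces. Aspergillus nidulans is homothallic and needs no partner, and a veA+ strain grown in darkness at 37 °C should form cleistothecia readily.

Complete medium and two untaped days will allow considerable conidiation, and another regime might give more fruiting bodies. However, taping then restricts gas exchange and favours sexual development, while also limiting water loss from the 25 mL of agar. Optimising further would make the baseline less representative of the class plates.

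Point inoculation creates an age gradient, with older growth at the centre than at the edge. A count from one patch could therefore mislead, but radial transects cross that gradient. Their simple average gives the centre more weight than its share of the plate area, which would matter for an extrapolated whole-plate total, but transect counts remain a valid measure in their own right. Random picking limits preference for large cleistothecia, and harvests at two and three weeks allow time for ascospores to mature.

The viability figure compares colonies with microscopically counted spores, so both must represent the same cells. Adhering conidia or Hülle cells could produce colonies without entering the ascospore count. Rolling on 3% agar removes most of this material, and microscopy distinguishes the remainder from red ascospores. Conversely, intact asci or clumps could yield one colony from several spores, but asci largely break down at maturity, and persistent clumping would be visible in the haemocytometer. Crushing each cleistothecium separately also prevents barren ones from being hidden in a pooled suspension. With only one strain present, no markers are needed to establish selfing.

None of these concerns is likely to distort the intended baseline, and the work should go ahead as planned. Confidence is high that it will give useful self-fertility figures for FGSC A4 under the reported culture conditions.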